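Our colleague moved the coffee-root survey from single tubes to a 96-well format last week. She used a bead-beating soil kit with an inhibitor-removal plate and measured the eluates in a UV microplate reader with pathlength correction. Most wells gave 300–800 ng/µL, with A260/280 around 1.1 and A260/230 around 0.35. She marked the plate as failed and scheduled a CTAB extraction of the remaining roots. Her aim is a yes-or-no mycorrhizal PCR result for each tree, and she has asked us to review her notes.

The plate should be tested before any more roots are used. A microplate reader, like any spectrophotometer, sums everything that absorbs at a given wavelength. It cannot tell whether those substances inhibit Taq at working dilution. After an inhibitor-removal step, coffee extracts with these ratios can still amplify a short, multicopy target. CTAB could be a step backwards, since it can give slightly better ratios and no band.

She should dilute each well by its reading divided by 20, so a well at 600 ng/µL is diluted 30-fold. The readings probably overstate the DNA, but little template is needed. She should then put 2 µL into a 25 µL reaction with 1 µM each of AMV4.5NF and AMDGR. The programme is 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

Wells giving a distinct band near 300 bp pass, provided the no-template control is blank. Failures need more template, less template and a spiked reaction. The supporting evidence is limited and may not cover her format, so one trial row is a sensible start.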